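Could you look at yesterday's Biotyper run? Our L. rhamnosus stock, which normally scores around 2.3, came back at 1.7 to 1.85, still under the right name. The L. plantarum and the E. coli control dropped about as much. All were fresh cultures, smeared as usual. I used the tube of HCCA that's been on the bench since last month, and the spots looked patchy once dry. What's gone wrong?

The old HCCA is much the likeliest cause. Dissolved matrix is good for about a week at room temperature. Over a month, acetonitrile evaporates and HCCA comes out of solution, giving patchy crystals and weak spectra. Correct names with a similar drop in the E. coli point to a shared preparation problem, so there is no reason to doubt your stocks.

I'd work through these in order:

1. Replace the matrix. Make it at 10 mg/mL in fresh 50% acetonitrile, 47.5% water and 2.5% TFA, which is 250 µL for a 2.5 mg portion. Vortex until completely dissolved, put 1 µL on each thin smear within 30 minutes, and air dry at room temperature.
2. Clean the target if fresh matrix also dries unevenly, because grease or residue disrupts crystallisation. For reusable steel, follow Bruker's procedure with 70% ethanol and then 80% TFA in a fume hood, or try an unused disposable target.
3. Check the instrument if the spots look even but scores stay low. Recalibrate with fresh Bacterial Test Standard. If that fails or its peaks are weak, ask whoever maintains the instrument to check the source, laser and detector.

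The quickest test is to spot the E. coli and L. rhamnosus in duplicate with both old and new matrix on one clean target, alongside the standard. If only the new matrix brings scores back above 2.0, you have your answer.

If the E. coli recovers but the lactobacilli lag, add 1 µL of 70% formic acid to each smear and let it dry before adding matrix, which helps with their thick cell walls. A full ethanol and formic acid extraction is the fallback.

Rerun any unknowns from yesterday, since scores of 1.7 to 1.85 are only low-confidence identifications. From now on, date the matrix tube, store it in the dark, cap it between spots and discard it after a week or as soon as crystals appear.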